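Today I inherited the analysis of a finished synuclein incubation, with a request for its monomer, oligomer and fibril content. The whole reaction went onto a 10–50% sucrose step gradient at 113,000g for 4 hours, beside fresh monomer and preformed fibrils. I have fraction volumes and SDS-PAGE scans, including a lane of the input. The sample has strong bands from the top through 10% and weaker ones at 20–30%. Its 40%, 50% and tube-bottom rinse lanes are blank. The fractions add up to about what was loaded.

Dense synuclein oligomers can sediment into the same 40–50% sucrose layers as fibrils, so protein found there cannot be assigned by position. If I had signal there, I would first pellet the fibrils in plain buffer at 100,000g for 30 minutes, quantify the loss, and put the supernatant on a gradient.

But those lanes are blank, and so is the rinse from the bottom of the tube. The input is accounted for, so there is no sign that a pellet went missing. I have no dense material to divide between two classes, and another spin would not change the answer. I will use the existing gradient in the ordinary way.

First, I will define the monomer zone from the fresh monomer control, which I expect at 10% sucrose or less. The fibril control will show me where fibrils would have landed in this run.

Second, I will measure the band in every fraction, subtracting background and using an exposure within the linear range.

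Third, I will convert each intensity to an amount by multiplying it by the fraction's volume over the volume loaded on the gel, allowing for any dilution. Otherwise, large fractions would count for too little.

Fourth, I will add those amounts to get T and record its ratio to the input, corrected in the same way. Recovery needs its own figure, because my percentages will total 100 regardless.

Fifth, I will sum the monomer zone to get M. Monomer is then 100 × M/T percent. Oligomer, which here means the light species at 20–30%, is 100 × (T − M)/T percent. I will list fibrils as not detected.

Finally, I will note that these classes describe sedimentation behaviour, since very small oligomers, or ones that fall apart during the run, may be counted as monomer.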